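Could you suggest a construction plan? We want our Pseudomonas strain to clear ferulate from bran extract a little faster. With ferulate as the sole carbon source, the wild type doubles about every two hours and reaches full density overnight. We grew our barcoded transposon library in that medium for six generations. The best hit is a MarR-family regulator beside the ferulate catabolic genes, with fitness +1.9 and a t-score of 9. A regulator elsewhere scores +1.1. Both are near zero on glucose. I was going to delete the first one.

Go ahead with that deletion.

A top hit needs more suspicion when the parent cannot use the substrate. Most of the pool then stands still, so a mutant that barely grows can earn a huge score, and useful growth may require removing a second, weakly enriched repressor too. In that case you would look for a partner using related substrates and neighboring operons, and build both singles and the double together.

Your wild type, however, doubles every two hours on ferulate. The whole pathway already operates, and your mutant gained on competitors that were growing well. Its score of +1.9 means nearly fourfold enrichment, or roughly two extra doublings during their six.

1. Check that independent insertions in the gene agree.
2. Make an in-frame deletion and verify it by sequencing.
3. Compare it with the wild type in replicated ferulate growth curves, recording lag, rate, and final density.
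4. Measure ferulate depletion in the bran extract.

If clearance improves enough, use that strain. The second regulator can wait.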